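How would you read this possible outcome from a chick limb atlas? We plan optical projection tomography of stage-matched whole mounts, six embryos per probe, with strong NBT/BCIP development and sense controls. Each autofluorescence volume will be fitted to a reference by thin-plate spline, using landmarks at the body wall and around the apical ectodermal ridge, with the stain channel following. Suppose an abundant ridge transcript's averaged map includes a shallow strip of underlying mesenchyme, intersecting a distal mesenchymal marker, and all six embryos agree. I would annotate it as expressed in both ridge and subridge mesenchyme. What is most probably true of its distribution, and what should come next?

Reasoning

The apical ectodermal ridge is a thin epithelium lying directly on the distal mesenchyme, so the proposed annotation depends on locating a boundary to within a few cell diameters. Sense controls address nonspecific staining, but cannot show whether real signal has been placed correctly. Stage matching limits developmental variation, and poor probe penetration would tend to hide deep expression rather than create it.

Strong development of an abundant transcript is more troublesome. Dense NBT/BCIP product can spread locally, and optical blur and reconstruction of a nearly opaque structure can broaden it further. The precipitate also absorbs excitation and emitted light, darkening the autofluorescence exactly where the ridge landmarks must be placed. The anatomical channel is therefore not independent of the stain. If the ridge is partly invisible, the spline will fit a mistaken outline and carry the signal with it. The direction of that error depends on how the landmarks are chosen, but a broadened ridge signal, imperfectly aligned and then averaged, could easily cover a shallow strip of reference mesenchyme.

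Agreement among six embryos argues against random error, yet all six share the same staining and mapping biases. Intersection with the mesenchymal marker adds little, because two adjacent domains will overlap after blurring and registration even when no cell expresses both. True expression in both tissues is possible, but a shallow fringe beside an intense source is just what the method would be expected to produce without it.

The transcript is most probably confined to the ridge, with the mesenchymal strip an imaging and mapping artifact. Annotate the ridge and leave the subridge assignment unconfirmed. Next, perform in situ hybridization on thin sections with restrained development, where the epithelial boundary is directly visible, and add mesenchyme only if cells beneath it are clearly labeled.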